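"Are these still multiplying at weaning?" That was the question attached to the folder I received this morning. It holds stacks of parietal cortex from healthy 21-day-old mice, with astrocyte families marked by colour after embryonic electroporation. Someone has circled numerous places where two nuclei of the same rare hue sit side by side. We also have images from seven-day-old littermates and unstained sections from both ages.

The circles cannot settle this, because they show where sisters are and leave open when they were born. Young astrocytes disperse after dividing, but that movement wanes with age, and a pair can apparently remain together long afterwards. Around one labelled cell in five is normally paired at both one and three weeks, despite division dwindling to nearly nothing in between. Plenty of pairs is therefore just what I would see in a cortex that had stopped making astrocytes.

The spare sections matter most. I will stain both ages for Ki67 in one batch, using the younger tissue as a positive control, and find the percentage of labelled astrocytes that are positive in each animal. Separately, I will calculate the percentage whose nucleus lies within about 6 µm of a sister's, measured through the stack. If Ki67 drops towards zero while pairing holds steady, I will reply that multiplication has essentially finished.

Long-term pairing is an inference from fixed brains, and the one-in-five figure is only a guide, so I will also inspect Ki67 in the pairs themselves.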